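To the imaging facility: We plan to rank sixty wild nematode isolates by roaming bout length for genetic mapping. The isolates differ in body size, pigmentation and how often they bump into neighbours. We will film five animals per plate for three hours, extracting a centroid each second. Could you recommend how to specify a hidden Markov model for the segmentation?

Reply: Any such model takes the form of within-state variation as given. When a given is wrong, the unknowns shift to make up for it, often without an obviously bad fit. Virologists see this when counting founding genomes with two coloured reporters: treat unequal colour shares as equal, and the shortage of two-colour cells is read as fewer founders.

In your screen, the risky given is Gaussian variation, and the unknown is bout length. Collisions can displace centroids, and a Gaussian reads even one extreme frame as a change of state, with or without a log-like transform. Isolates that collide more could rank as less persistent, and you might map genes for sociability instead.

Please specify Student's t emissions with five degrees of freedom and covariance pooled across states. Hold switching near 1/86,400 per frame for every isolate, and check that the ranking survives other values. Give the model speed and acceleration, each transformed as asinh(value/noise), measuring noise on an immobilised worm. Their correlation helps identify dwelling. Turning angle becomes unreliable as worms slow, so record only whether each step is a reversal.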